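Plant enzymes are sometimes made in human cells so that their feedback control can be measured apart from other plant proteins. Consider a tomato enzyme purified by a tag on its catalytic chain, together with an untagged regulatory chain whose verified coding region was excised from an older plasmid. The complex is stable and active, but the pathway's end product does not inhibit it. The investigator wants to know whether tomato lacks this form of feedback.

A correct coding region does not guarantee a complete protein. Leftover upstream bases can yield mostly an N-terminally shortened chain that assembles but cannot regulate. Reclone with only a Kozak element between the cloning site and the native start, preserving residue two. Also express a version beginning at any early internal methionine. Compare the purified complexes for inhibition and on a gel resolving 1–2 kDa. An original preparation matching the deletion suggests truncation, which mass spectrometry can confirm. Evidence for this effect is limited and many leaders are harmless, but removal is cheap.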